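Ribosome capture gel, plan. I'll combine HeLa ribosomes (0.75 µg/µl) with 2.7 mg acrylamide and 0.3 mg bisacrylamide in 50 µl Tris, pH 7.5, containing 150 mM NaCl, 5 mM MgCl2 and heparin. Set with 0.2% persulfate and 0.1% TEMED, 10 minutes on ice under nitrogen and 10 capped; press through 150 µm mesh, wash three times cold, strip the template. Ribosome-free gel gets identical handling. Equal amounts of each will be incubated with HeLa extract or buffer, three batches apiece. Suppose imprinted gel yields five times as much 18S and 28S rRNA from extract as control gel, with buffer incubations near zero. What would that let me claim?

The first question is whether the template survives long enough to be imprinted. Persulfate radicals can oxidise protein and nick RNA, and acrylamide can react with cysteines. However, the abundant monomer consumes most radicals, the reaction is brief and starts on ice, magnesium stabilises the particle, and heparin restrains ribonucleases. To spoil the casts, damage would have to dismantle most ribosomes before the gel set, whereas scattered nicks and adducts barely alter their outline. Sieving comes after setting and breaks the gel on a scale thousands of times larger than a ribosome. Serious damage is therefore unlikely, and it would tend to weaken capture, so it would not undermine an observed fivefold gain.

The second question is where the recovered RNA comes from. Each batch starts with up to roughly 38 µg of HeLa ribosomes, whose rRNA is indistinguishable from that in the extract, so incomplete stripping could imitate binding. Leftover template would have to supply about four-fifths of the imprinted signal, though, and the buffer incubations put it near zero after the same recovery procedure.

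The third question is whether the gel simply holds more extract. The template could alter porosity, but both gels are 6% polyacrylamide with the same crosslinking and handling, and the ribosomes occupy only roughly 0.1% of the volume. A fivefold change in trapped liquid is implausible.

The result would support the claim that ribosome imprinting makes this gel capture about five times as much ribosomal material from HeLa extract as non-imprinted gel, reproducibly across batches and without appreciable template carryover. Recovery of both 18S and 28S shows that material from both subunits is retained. Further claims of selectivity over other large complexes, or of capturing intact, translating ribosomes, would need their own measurements.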